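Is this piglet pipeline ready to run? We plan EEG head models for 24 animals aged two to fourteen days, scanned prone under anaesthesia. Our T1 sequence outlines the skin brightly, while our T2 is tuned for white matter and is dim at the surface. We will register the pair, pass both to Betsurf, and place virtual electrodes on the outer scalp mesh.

I would test one step first. You are fitting a surface jointly to a strong signal and a weak one, and software doesn't necessarily know to ignore the weak one. Its ambiguities can end up in a result that would have been cleaner without it.

Your dim T2 could thus shift patches of scalp, putting electrodes at the wrong distance from the brain and producing apparent differences between animals.

In human newborns, adding T2 can nearly double Betsurf's mean outer scalp error, probably because of poorer contrast. Plain T1 thresholding does about as well as T1-only Betsurf on average, and much better at the worst spots. For piglets this is only a suspicion, since their anatomy differs.

To settle it, trace about three animals at each of four ages. Run automatic T1 thresholding, T1-only Betsurf and your planned version. Measure nearest-boundary distances in both directions, and report each animal's mean, 95th percentile and maximum. Among methods with similar means, take the one with the smallest large errors, and keep T2 only if it clearly improves the surface.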